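Can a blot miss a protein every time, even with a good antibody? It can if the membrane is always cut to the expected size. Native claudin-23 in colon cells can run far above that position, probably in detergent-resistant complexes, and goes out with the offcuts. A fixed rule excludes the same unusual cases on every repeat, so agreement between repeats cannot expose it.

Exercise.

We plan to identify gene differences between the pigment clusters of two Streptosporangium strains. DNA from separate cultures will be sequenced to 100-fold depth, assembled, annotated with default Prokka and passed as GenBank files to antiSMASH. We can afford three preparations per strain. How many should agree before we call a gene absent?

Solution. All the replicates pass through one unchanging selection step. Prokka does the cutting here, and any gene overlapping a predicted RNA lands among the offcuts. Accurate assemblies of the same DNA will receive the same predictions, so if such an overlap exists, all three could agree on a false absence. Replication can reveal sequencing or assembly errors, but no number of preparations settles this one.

Default Prokka will sacrifice a coding sequence even to a doubtful tRNA on the opposite strand, and antiSMASH does not call genes afresh on annotated records. Fortunately, unlike a discarded strip of membrane, the evidence is still in the assembly. Give antiSMASH each strain's unannotated FASTA with `--genefinding-tool prodigal`. For every apparent absence, search with tblastn and examine the DNA between the expected neighbours. Score the gene as unresolved if the sequence ends too soon, and as absent only when the interval is complete and neither check finds it.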